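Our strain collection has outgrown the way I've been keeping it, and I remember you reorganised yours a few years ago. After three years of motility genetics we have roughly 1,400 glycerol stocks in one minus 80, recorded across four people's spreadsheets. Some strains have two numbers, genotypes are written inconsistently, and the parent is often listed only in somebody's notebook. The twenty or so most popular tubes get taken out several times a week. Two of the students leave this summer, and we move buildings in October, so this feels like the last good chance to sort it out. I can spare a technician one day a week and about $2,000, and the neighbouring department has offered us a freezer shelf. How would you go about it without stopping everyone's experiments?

I'd start with what the two students know, then back up the strains you can't replace, and leave most tubes where they are. Restocking all 1,400 would swallow your technician's time for little gain.

- This month, merge the spreadsheets into one shared master and make the originals read-only. Give each strain one permanent number, keeping old numbers as searchable aliases. Record genotype, parent, construction method, markers, plasmids, maker, notebook page and box position. All new strains go straight into this list.
- Before the students leave, have each spend a few afternoons filling in parents and flagging important strains, and scan their notebooks. Standardise genotypes in a new column, preserving the original wording.
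- Make working copies of the twenty popular strains now, in their own box, and put the masters away. Scrape without thawing, and replace working tubes only from the masters.
- Have the technician inventory two or three boxes each week on dry ice. That's about two months, with only one box unavailable at a time. Keep suspected duplicates until they're checked.
- Over the summer, duplicate the 200 to 300 published, irreplaceable or key parental strains onto the neighbours' shelf. Check markers and motility on the most important ones. Use minimal passaging, and never restock from a swim plate, which selects for more motile variants.

Spend the money on cryovials, boxes, dry ice and a label printer, with labels rated for application to already frozen tubes, since ordinary ones fall off. A spreadsheet with locked IDs and dropdowns is enough at this size, though inventory software is worthwhile if your institution already provides it. If time runs short, drop the genotype tidying first, as it can be done after October.

For the move, have the backups in place by September and test that a sample grows. Carry the boxes on dry ice, and arrange temporary freezer space until yours has held temperature overnight in the new building.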